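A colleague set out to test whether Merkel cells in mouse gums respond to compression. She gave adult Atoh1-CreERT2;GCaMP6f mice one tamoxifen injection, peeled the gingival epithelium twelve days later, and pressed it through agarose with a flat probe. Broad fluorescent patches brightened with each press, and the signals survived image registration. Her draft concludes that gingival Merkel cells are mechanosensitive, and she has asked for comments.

The calcium signals are probably real, but their source has not been established. In the adult mouth, Atoh1-CreERT2 can label far more non-Merkel epithelium than Merkel cells. Those other cells, probably keratinocytes, respond to compression even when Merkel cells are absent. Registration cannot tell the two apart.

She should stain gingival whole mounts for GFP and keratin 8, then divide double-positive area by total GFP-positive area. The share could be as low as a tenth, although the evidence is thin and her own cross may differ. Extra tamoxifen is unlikely to improve it. For now, the draft should say "labeled epithelial cells," except where an individual responder is confirmed by keratin 8.

To answer her question, I would use VGLUT3-Cre;GCaMP6f and check it with the same stain. In gingiva she should keep only clustered cells, because most scattered ones are not Merkel cells even with this driver. She should measure (F − F0)/F0 against baseline F0 in single bodies 9–12 µm wide, exclude irregular patches, and confirm viability with 75 mM KCl.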